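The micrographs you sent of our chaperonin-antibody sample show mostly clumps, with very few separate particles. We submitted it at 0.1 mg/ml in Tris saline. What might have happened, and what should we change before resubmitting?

The likeliest cause is antibody crosslinking, assuming you used intact IgG. A chaperonin carries many copies of each epitope, so the two antibody arms can link particles into clumps. Your concentration and buffer are reasonable for negative stain.

These are the changes to consider, in order:

1. To stop crosslinking, use Fab at two to three per epitope, purified to remove residual IgG. If you must use IgG, add dilute chaperonin into roughly a tenfold excess over epitopes, then remove free antibody by gel filtration. Expect some clumps to remain.
2. One component may already be aggregated, particularly after freezing or concentrating. Run each through gel filtration, discard the void fractions and mix them fresh.
3. The particles may have clumped on the grid. If the solution proves clean, we can try 0.02 to 0.05 mg/ml, a fresh glow discharge and a different stain.

The quickest way to distinguish these is to compare each component with the mixture by DLS or a Superose 6 run. Large material only after mixing points to crosslinking. Alternatively, spin for ten minutes at top speed and check the pellets on a gel. If the mixture clouds on ice, warm an aliquot first, since some multivalent complexes redissolve at room temperature. Should yours clear, purify and submit it unchilled, and tell us to keep it off ice.

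Please resubmit about 20 µl of fresh, unfrozen complex with a chaperonin-only control, and tell us the antibody format and mixing ratio. Measure the concentration after a final spin, since clumping can remove much of the protein.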